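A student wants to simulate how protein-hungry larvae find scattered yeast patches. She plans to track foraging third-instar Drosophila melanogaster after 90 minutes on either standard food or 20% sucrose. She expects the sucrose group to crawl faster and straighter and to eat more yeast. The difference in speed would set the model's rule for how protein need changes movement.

**1. Would greater yeast intake justify that rule?**

No. It shows protein appetite without showing what drives movement. These larvae also drink about twice as much, and 15 minutes on plain water restores roughly fed crawling. Thirst is the likely driver, though that recovery could also come from ending sugar exposure or from handling. Her model could end up assigning a thirst response to protein.

**2. What should she measure before fitting it?**

Most importantly, she should move half of one treated batch to water and half to fresh 20% sucrose for 15 minutes, using identical brief rinses, and track both beside equally handled fed larvae. Recovery in both would point to handling or time, and recovery in neither would call for a protein rescue. She should also measure drinking and yeast intake in separate 15-minute dye assays.

**3. Suppose only the water half slows to fed speed. What goes into the model?**

That points to water balance or sugar load, although hunger might act alongside thirst. She should use yeast intake to set protein appetite and model the extra speed separately, as a response to sucrose treatment that likely involves thirst.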